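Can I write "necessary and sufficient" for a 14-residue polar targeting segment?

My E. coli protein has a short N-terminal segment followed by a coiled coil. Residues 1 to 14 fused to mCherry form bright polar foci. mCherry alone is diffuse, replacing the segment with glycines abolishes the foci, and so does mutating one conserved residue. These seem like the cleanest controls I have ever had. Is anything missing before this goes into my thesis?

Your controls support "necessary", but they leave open whether the segment must be paired. You removed a coiled coil and attached a tag that appears to stick weakly to itself in bacteria. If foci need both the segment and that stickiness, all three controls would look exactly as they do. The evidence for this behavior is slim, but you can test it directly.

1. Move residues 1 to 14 onto superfolder GFP with the monomerizing V206K substitution. This is the decisive construct.
2. Introduce K206A and N149Y separately to promote dimerization, changing nothing else. Agreement between them argues against a quirk of one mutation.
3. Verify that all three free tags are diffuse and that the full-length protein localizes with the monomeric tag.
4. At matched levels of intact protein, count the proportion of fluorescent cells with foci, about 100 cells per culture in triplicate.

Write "sufficient without an added dimerizer" if the monomer localizes, or "sufficient when dimerized" if only the dimerizing pair does. If all three fail, describe the mCherry foci as tag-dependent and unexplained.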